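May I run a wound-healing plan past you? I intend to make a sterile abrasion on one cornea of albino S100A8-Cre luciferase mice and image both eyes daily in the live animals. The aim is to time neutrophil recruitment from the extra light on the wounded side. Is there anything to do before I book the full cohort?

Test the reporter first. In live albino mice with primed mycobacterial uveitis, S100A8-Cre gives unreliable acute contrast despite plentiful neutrophils, whereas LysM-Cre gives a modest, relative signal from myeloid cells broadly. Corneal wounds need their own check.

Image several wounded and sham mice at baseline and the expected peak, confirming infiltration histologically. Divide each eye's flux by head fur flux and subtract the untouched side. Keep your line if wounded eyes consistently exceed baseline and sham differences. Otherwise, pilot LysM-Cre, and turn to flow cytometry should that also fail.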